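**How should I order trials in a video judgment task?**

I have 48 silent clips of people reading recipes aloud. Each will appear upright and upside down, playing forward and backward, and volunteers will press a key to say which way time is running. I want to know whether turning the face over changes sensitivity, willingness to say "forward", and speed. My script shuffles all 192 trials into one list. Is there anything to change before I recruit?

**Accepted answer**

Yes, separate the orientations. An upside-down face looks wrong, and so does reversed speech movement. In a single shuffled list, people may partly answer "is it upright?" when you asked "is it forward?". The constant flipping may also slow inverted trials disproportionately. Your script could therefore create two of the three effects you want to measure.

Make one upright block and one inverted block of 96 trials each, with a break between them. Start half your volunteers on each. Within a block, shuffle 48 forward and 48 backward trials, and accept answers only after the clip ends.

For each person and orientation, let H and F be the proportions of "forward" answers to forward and backward clips. With z as the inverse cumulative normal, sensitivity is d′ = z(H) − z(F) and criterion is c = −[z(H) + z(F)]/2. Compare these and log reaction times, checking for dependence on block order.

Expect the upright sensitivity advantage to remain, while bias and speed differences may vanish. Evidence for the explanation is limited, and small differences could survive.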